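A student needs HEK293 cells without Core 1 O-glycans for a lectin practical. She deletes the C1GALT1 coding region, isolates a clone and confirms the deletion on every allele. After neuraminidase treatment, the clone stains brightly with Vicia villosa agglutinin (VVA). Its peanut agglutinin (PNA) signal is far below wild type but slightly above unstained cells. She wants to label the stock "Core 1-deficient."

**When can faint PNA staining in a confirmed knockout represent real Core 1?**
It can when only the chaperone COSMC is knocked out, because its homolog COSMC2 appears to keep a little of the synthase, C1GALT1, working.

**Could that happen in this clone?**
No. She deleted the synthase itself, so a backup chaperone has no enzyme to support.

**How should she proceed?**
She can treat the faint signal as background and label the stock as planned. Her staining agrees with the genotype, and no further gene needs editing.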